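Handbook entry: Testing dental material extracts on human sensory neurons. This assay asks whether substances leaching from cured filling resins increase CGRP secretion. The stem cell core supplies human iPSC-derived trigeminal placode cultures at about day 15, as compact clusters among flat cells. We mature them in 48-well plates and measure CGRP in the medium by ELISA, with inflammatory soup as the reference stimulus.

1. Lift everything in the dish with Accutase and dissociate gently to single cells. This step matters most, because the flat cells appear to maintain peptidergic fate. Clusters picked for purity lose CGRP, which could make an irritating resin look harmless.
2. Suspend the cells in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
3. Seed on Matrigel at 200,000 total cells/cm², or 190,000 per 0.95 cm² well. Matrigel and forskolin together limit apoptosis.
4. Maintain until at least differentiation day 55. Avoid untested sorting or antimitotics, which could remove the supporting cells.
5. Qualify each batch, since the method has been tried in few lines. Co-stain for CGRP and a neuronal marker, and look for roughly three to five times vehicle release after 24 hours of soup. Use 80 mM KCl for four hours to confirm that the cells can secrete.
6. Keep forskolin equal in extract and control wells, because it stimulates release itself.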